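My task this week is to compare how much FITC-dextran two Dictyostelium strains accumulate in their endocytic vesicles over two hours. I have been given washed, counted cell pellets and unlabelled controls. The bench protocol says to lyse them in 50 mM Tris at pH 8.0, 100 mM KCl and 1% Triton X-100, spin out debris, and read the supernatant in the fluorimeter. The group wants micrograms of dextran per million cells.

A hasty verdict that the KCl spoils this assay would have me rewriting a sound protocol. Salt matters when Dictyostelium vesicles have to stay intact and acidic. In that work, monovalent ions over about 25 mM can cause clumping and an acidity loss that ATP may not undo, so I would isolate in low-salt HEPES/Tris with 210 mM sucrose. Even then I would test both buffers, since labs have had inconsistent results.

This buffer, however, contains 1% Triton X-100. It dissolves the vesicle membranes and releases the dextran into solution at pH 8.0. I have no gradient to protect and no vesicles left to aggregate. Releasing the dye is useful here, because acidic compartments would dim it and make me underestimate uptake.

I will follow the protocol as written. I will prepare FITC-dextran standards in the same lysis buffer, subtract the unlabelled-cell background and confirm that my samples fall within the linear range. Then I will multiply each concentration by its lysate volume and divide by the number of cells in millions.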